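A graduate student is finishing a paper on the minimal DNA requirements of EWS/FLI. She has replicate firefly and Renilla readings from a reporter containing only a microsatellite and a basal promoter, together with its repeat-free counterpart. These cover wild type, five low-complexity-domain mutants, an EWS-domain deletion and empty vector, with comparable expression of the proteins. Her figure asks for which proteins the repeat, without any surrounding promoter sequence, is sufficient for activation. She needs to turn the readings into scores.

Firefly light arises as the product of transfection efficiency, basal transcription and induction by the expressed protein. Renilla tracks the first term, so firefly/Renilla removes it. Dividing by the same ratio for empty vector removes the second and leaves fold induction, F. An inert protein gives F = 1, so relative activity is (F_mutant − 1)/(F_wild-type − 1).

Induction also depends on the surrounding DNA. A mutant that barely stimulates a lone repeat can match wild type on the native promoter and retain part of its endogenous function. When the aim is to decide whether a mutant has lost activity at its genes, both reporters are therefore needed.

This figure, however, asks whether the repeat suffices. Removing the surrounding sequence is the intended test, and a native promoter could not answer it. She should score her existing readings, set the inactive range from replicate variation in the EWS-domain deletion, and confirm that removing the repeat reduces induction. For proteins that exceed the range and pass that check, she can report that the repeat is sufficient in her assay.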